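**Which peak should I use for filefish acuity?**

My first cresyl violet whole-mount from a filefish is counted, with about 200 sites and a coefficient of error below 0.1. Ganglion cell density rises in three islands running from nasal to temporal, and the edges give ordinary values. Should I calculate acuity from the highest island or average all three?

**Best answer:** Use neither yet. Those islands could be one streak, partly hidden by vitreous that stuck along the meridian and kept the stain out. Even the highest might show only a third to a half of the true density, though that range is tentative. Ordinary edges and good precision cannot exclude this.

Check whether cells within and between the islands are as dark as peripheral cells. If they are faint, mount another retina after carefully clearing its central vitreous. Believe the islands only if evenly stained retinas keep showing them.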